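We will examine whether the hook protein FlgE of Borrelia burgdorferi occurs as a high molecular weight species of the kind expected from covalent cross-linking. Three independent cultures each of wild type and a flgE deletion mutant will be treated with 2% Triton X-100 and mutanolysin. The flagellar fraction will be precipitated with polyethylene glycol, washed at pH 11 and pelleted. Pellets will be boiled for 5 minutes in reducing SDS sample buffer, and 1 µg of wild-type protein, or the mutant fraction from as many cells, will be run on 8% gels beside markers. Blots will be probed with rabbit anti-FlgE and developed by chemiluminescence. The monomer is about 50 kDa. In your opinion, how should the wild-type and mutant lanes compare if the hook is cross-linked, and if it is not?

Boiling in reducing SDS should separate hook subunits held together by noncovalent contacts or disulfides, while leaving other covalent links intact. Your mutant establishes which bands depend on FlgE. It also lacks assembled flagella, so its fraction will contain less protein, but matching by cell number is the appropriate way to compare background material.

One thing that doesn't cancel between the lanes is aggregation of FlgE during boiling, since the mutant has none to aggregate. However, heat aggregation in SDS mainly affects very hydrophobic membrane proteins. FlgE is not one, and ordinary bacterial hooks dissociate to monomer under these conditions. To mimic extensive cross-linking, five minutes of heating would have to aggregate most of a 1 µg sample in a large excess of SDS, which is unlikely.

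The pH 11 wash is similarly uncontrolled by the mutant, and alkali can create protein cross-links. Substantial conversion generally needs heat or prolonged exposure, though, so I would expect at most a trace from a wash.

If the hook is cross-linked, all three wild-type preparations should show most of their signal far above 50 kDa, as a band or ladder near the top of the gel, perhaps with some in the well and a faint monomer. If it is not, they should show a dominant band near 50 kDa with little above it. The mutant should lack these bands in both cases. A dominant high band confined to wild type would support covalent cross-linking, although identifying the bond would require mass spectrometry.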